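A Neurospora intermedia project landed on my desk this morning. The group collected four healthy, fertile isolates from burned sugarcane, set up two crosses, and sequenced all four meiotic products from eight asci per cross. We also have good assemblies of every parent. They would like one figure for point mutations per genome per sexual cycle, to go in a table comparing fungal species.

Normally I would average over all offspring, but that assumes every parent performs repeat-induced point mutation (RIP). Wild origin is no guarantee. In N. crassa, Mauriceville (FGSC2225) is a natural rid mutant whose genome stays almost untouched beside a proficient mate. One such parent roughly halves a cross's average while leaving abundant RIP in the data.

So I need four rates. I'll inspect each rid allele, assign mutations by nearby polymorphisms, and count 2:2 events once, keeping 3:1 events aside. After dividing by simulated recovery separately for duplicates, flanks and other sequence, I'll divide each parent's total by eight.

Clusters of C-to-T or G-to-A changes in duplicates will indicate competence. A few scattered changes will send that isolate into a pilot cross with a proven partner. Only proficient genomes go into the table's typical rate, with their range, and any deficient ones get separate entries.

I can't assume that crassa's numbers transfer, or that every rid allele escapes rescue, since that evidence is narrow. I'll request more crosses before we generalize to the species.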